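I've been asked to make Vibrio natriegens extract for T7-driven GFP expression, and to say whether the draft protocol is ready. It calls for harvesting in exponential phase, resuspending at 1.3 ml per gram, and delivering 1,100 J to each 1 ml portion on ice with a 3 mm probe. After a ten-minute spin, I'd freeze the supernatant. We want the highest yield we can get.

There's only one lysis setting here, and it's a severe one. I can't assume that output keeps climbing with effort, since extra effort often brings something inhibitory with it. I remember that quenching the cross-linker glutaraldehyde with a huge excess of lysine hydrochloride forms coloured product more slowly than a middling dose does, probably owing to the added salt.

My equivalent excess would be sound energy. If I overshoot, I'll get feeble extract and may write off the organism unfairly.

In E. coli BL21 Star (DE3), about 540 J/ml gives good extract with no run-off incubation, whereas at about 1,070 J/ml an hour at 37°C and a second spin recover lost activity, even for T7 expression. For Vibrio that's only grounds for suspicion, as neither the doses nor the rescue need carry over.

So it isn't ready. I'll cross 270, 540 and 1,100 J/ml with and without that incubation and spin, and measure soluble GFP in triplicate. If the pattern holds, run-off should help most at the top dose. I'll pick the best combination and confirm it on a fresh batch.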